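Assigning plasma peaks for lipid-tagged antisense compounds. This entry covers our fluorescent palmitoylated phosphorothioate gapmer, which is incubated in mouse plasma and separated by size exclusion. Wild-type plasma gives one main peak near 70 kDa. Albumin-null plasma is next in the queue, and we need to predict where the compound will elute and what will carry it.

1. Measure Kd for albumin, HDL, LDL, transferrin and histidine-rich glycoprotein (HRG), because the backbone binds proteins too.
2. Calculate w = binding-site concentration/Kd, since tight binding can offset scarcity. Each carrier's share at trace levels is about w/(1 + Σw).
3. Drop albumin, insert the null plasma's measured concentrations, and sum shares by elution window. The peak may well stay at 60–80 kDa instead of moving to lipoproteins, because HRG is albumin-sized.
4. Identify the carrier by depletion and add-back. HRG remains unconfirmed, and elution position cannot prove albumin binding in either plasma.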